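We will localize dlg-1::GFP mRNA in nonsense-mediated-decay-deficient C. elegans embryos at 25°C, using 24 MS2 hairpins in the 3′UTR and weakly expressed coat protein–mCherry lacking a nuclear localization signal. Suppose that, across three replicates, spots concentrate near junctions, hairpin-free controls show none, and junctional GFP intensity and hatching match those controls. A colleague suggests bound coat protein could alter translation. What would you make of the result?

I'll follow the transcript from the nucleus outward. It is made with a lengthened 3′ UTR, which in worms could send it into nonsense-mediated decay, but that route is disabled here. It then reaches the cytoplasm and binds coat protein. With weak expression and no nuclear localization signal, the coat protein is unlikely to hold it in the nucleus or drive substantial clumping.

Next come the ribosomes, where your colleague's concern applies. MS2 coat protein can repress translation when it binds near a start codon, but these sites lie beyond the stop codon and block neither scanning nor elongation. An indirect effect through the poly(A) tail or UTR-binding factors is possible, and it would matter if localization depends on the nascent protein. However, repression strong enough to redistribute most transcripts should reduce the DLG-1::GFP made from those same transcripts, and junctional GFP matches the controls. Junctional incorporation could buffer a modest change, and hatching is a coarse measure, so I wouldn't claim identical translation rates. Still, nothing suggests a large effect, and repression would more readily weaken junctional targeting than create it.

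Finally, I ask whether the spots could be something other than intact mRNA. Free coat protein aggregating or sticking to junctions would also appear in the hairpin-free controls, which show none. Leftover hairpin fragments could bind coat protein, but they would have to dominate the signal and collect specifically near junctions, despite having lost the coding sequence. That seems unlikely, particularly with the obvious trigger for decay removed.

I'd take the result at face value: tagged dlg-1 mRNA is enriched near junctions in these embryos, with no detectable effect of labelling on junctional protein or viability. Altered translation is not a persuasive reason to doubt that localization.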